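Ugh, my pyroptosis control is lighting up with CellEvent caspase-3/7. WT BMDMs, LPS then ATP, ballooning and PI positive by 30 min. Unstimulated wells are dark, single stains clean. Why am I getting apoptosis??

You're very probably still getting pyroptosis. Ballooning and PI uptake within 30 minutes of ATP fit well, and CellEvent reports cleavage of its substrate, which isn't exclusive to apoptosis. With clean single stains, I'd consider three explanations, likeliest first.

1. Caspase-1 is driving the signal. It activates caspase-7 and some caspase-3 in pyroptotic cells. Green should appear around the time of PI entry in swelling cells, although this varies between labs, so check the timing in yours. Only your scoring needs to change.
2. A minority of cells are taking an apoptotic route. ASC specks also recruit caspase-8, although this mostly matters when caspase-1 or gasdermin D activity is low. Look for cells that shrink, bleb and turn green well before PI, and count them separately.
3. ATP is causing some inflammasome-independent death through P2X7. If unprimed cells given ATP also light up, titrate it over about 1 to 5 mM and shorten the exposure.

The quickest check is to image every 2 to 3 minutes for an hour, starting before ATP addition. Load CellEvent two hours beforehand, since it may enter intact cells slowly and entry through pores can look like sudden activation. Include unprimed cells with ATP, and primed wells given 1 µM MCC950 or about 25 µM VX-765 for 30 minutes before ATP. Run 1 µM staurosporine for 4 to 6 hours as your apoptotic reference.

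If MCC950 removes both signals, they're downstream of NLRP3. VX-765 should reduce the early signals, but later green cells are expected because blocking caspase-1 diverts cells toward apoptosis. Don't rely on zVAD to separate the two, as it blocks both.

If it's still ambiguous, blot for cleaved gasdermin D and caspase-1 p20 in combined lysate and supernatant, since much of the active caspase leaves the cells. For routine scoring, count ballooning cells with PI before or alongside green as pyroptotic, and reserve apoptosis for shrinking cells that turn green while still excluding PI, even if they lyse later.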